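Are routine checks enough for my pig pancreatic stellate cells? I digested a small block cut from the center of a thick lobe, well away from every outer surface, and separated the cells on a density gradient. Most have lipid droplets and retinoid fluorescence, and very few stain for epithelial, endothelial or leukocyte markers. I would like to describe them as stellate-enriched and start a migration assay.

Yes, go ahead. Those checks can mislead when the digest includes the pancreatic covering, as it does with whole mouse pancreas. Mesothelial cells can then pass as stellate cells and may reach about a third of the preparation. That calls for testing Msln, Upk1b and GPM6A against fibroblast markers and, in mice, sorting for SCA1.

Your block came entirely from the interior, so the covering never entered the tube. You have no reason to add a sort to remove it. Report the sampling site and your checks, and run the assay.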